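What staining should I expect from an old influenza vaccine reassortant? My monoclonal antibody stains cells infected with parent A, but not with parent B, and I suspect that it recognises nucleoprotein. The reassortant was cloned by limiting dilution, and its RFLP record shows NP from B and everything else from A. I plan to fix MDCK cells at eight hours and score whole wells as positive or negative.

Best answer: You are pairing a test that a minority can turn positive with a genotype that may describe only the majority. Whenever that happens, the signal and the label can belong to different members of the population.

If your hypothesis and the record are both right, expect no staining. But any virus still carrying NP from A could light up enough cells to make the well positive, and you would wrongly discard NP as the target.

Dilution-cloned reassortants can hold both versions of a segment despite a clean RFLP result, probably because more than one particle seeded the culture. The second version can be plentiful enough to show in Sanger traces, which generally takes 15–25%. Differences from the parental protein sequences are also common, and one could remove an epitope.

So sequence every segment of the passage you will stain, alongside both parents. Look in the raw traces for both alleles at several positions along NP, and note any substitutions. Clean traces won't exclude a rarer population, so plaque-purify again, then genotype and stain several subclones. Name NP as the target once staining consistently follows it in verified clones, including independently derived ones.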